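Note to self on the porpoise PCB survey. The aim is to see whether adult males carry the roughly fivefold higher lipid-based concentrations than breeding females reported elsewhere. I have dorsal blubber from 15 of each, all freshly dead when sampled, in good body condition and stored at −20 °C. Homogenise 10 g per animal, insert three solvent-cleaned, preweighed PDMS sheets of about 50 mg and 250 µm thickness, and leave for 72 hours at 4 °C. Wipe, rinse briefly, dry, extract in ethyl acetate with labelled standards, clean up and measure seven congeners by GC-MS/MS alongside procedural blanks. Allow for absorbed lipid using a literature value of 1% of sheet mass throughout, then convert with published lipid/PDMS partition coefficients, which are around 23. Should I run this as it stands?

My first concern is whether the sheets equilibrate. Thicker PDMS collects more analyte but fills more slowly, and cold preserves the tissue but slows diffusion. Taking a conservative diffusivity of 10⁻¹¹ m²/s, the characteristic time across a 125 µm half thickness is about 26 minutes. Supply from the tissue could be slower, and would worry me in lean muscle, but homogenised blubber from animals in good condition keeps the sheets in contact with oil that stays largely fluid at 4 °C. So 72 hours should be ample, while being too short and cold for meaningful loss of PCBs.

More polymer would improve detection but eventually deplete the sample. My 150 mg, divided by 23, has the capacity of about 6.5 mg of lipid, against roughly 8 g available at a typical 80% lipid content, so depletion is negligible. Nor is there too little polymer. Assuming a congener at just 0.1 µg/g lipid in a female, one sheet would hold over 0.2 ng, comfortably measurable by GC-MS/MS, and the blanks cover background.

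The fixed lipid allowance deserves a closer look, because absorbed lipid carries 23 times the PCB concentration of the polymer. Per gram, the sheet holds the equivalent of 0.043 g of lipid by partitioning and 0.010 g by uptake, so the correction is about 19% of the total. If true uptake were 0.5% or 2%, my results would be about 9% low or 19% high. Even with those extremes falling on opposite sexes, the ratio would shift only about 1.3-fold, which could neither create nor hide a fivefold difference. Error in the partition coefficients, including any temperature effect, largely cancels between the sexes.

Fresh carcasses in good condition remove the main worries about decomposition and concentration through starvation. Age and reproductive history will add scatter, but 15 per group should resolve an effect this large.

I am confident the method can answer the question, and I will run it as it stands.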